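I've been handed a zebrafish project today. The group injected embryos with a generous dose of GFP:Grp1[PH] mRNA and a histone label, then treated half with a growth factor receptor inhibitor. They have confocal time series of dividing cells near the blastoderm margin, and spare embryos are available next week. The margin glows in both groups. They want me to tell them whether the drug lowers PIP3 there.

I can't take that glow as evidence that the drug failed. In fly embryos, plentiful Grp1 sensor can hold its polar enrichment, and even broaden, without the receptor Torso. Perhaps it settles on other lipids when PIP3 runs low. That explanation is untested, and I don't know whether fish behave similarly, but regional brightness could conceal a drop.

So I need single cells, segmented in 3D. I'll erode each mask and remove the nucleus for cytoplasm, then subtract the eroded mask from a dilated one for membrane. After keeping rim pixels above 105% of the perinuclear mean, I'll divide mean rim by mean cytoplasm on raw images. I should try other cutoffs, since selecting bright pixels flatters weak rims.

When do I compare? In fly pole buds, a decrease can be visible at cycle 10 metaphase yet absent minutes before. I can't borrow that time point. I'll align cells on metaphase, plot full traces, and choose the test time from next week's separate pilot, using one average per embryo. I'll also request a lower mRNA dose and a plain membrane marker, to check expression and folding effects.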